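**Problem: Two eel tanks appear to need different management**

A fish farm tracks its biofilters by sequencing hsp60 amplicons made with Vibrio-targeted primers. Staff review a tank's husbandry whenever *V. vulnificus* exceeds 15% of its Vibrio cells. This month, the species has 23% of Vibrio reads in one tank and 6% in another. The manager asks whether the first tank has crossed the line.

**Interpretation:** It may not have. Expect reads at this level to overstate *V. vulnificus* roughly twofold. It shares this tendency with *V. cholerae*, possibly through primer affinity and their having hsp60 on both chromosomes.

**Action:** Flag the value as probably high, but do not clear the tank by halving it, since the evidence is thin and protocols differ. Extract and sequence equal counted numbers of your main species together, giving efficiencies e = read share / cell share. Convert tank read shares r using p_i = (r_i/e_i) / Σ(r_j/e_j). Validate on uneven mixtures before applying the threshold.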